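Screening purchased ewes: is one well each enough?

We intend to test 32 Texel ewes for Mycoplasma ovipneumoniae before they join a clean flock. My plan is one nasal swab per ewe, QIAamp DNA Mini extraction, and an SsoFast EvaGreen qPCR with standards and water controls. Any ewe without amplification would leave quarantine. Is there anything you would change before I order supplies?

Yes, because that plan could release most of your infected ewes. Sheep swab extracts made with that kit can inhibit an EvaGreen assay for this organism enough to erase the signal. Clean standards will still amplify, since they contain no swab extract. The effect is established for one such assay, so allow for it until you have checked yours.

1. Sample the nasopharynx. Have someone trained pass a long cotton swab through one nostril, about 5 cm deeper than a nasal swab. This gives more positives and generally less inhibition.

2. Run every extract undiluted and diluted 1:10 in PCR-grade water, at 2 µl per 20 µl reaction. Accept amplification with the correct melt peak in either well. For swabs taken through the nostril, dilution can double the positives without reducing specificity.

3. Cross-check negatives by conventional 16S or nested rpoB PCR on the nasopharyngeal extract. Even with dilution, an affected qPCR misses most infections from nasal swabs and can miss about a quarter from deep ones. Sequence any product, because a related mycoplasma can give false 16S positives.

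To find out whether you can drop the second well, run about ten extracts, including dirty negatives, at both strengths with a no-template control. Add about 100 target copies to extra wells of each negative and to clean buffer. A shift on dilution well below 3.3 cycles, repeatable dilution-only positives, or a lost or clearly delayed spike shows inhibition. It will not identify the inhibitor.

If dilution restores the spike, keep both wells and quantify from the diluted one. If it does not, dilute further, re-extract or change assay. Use undiluted DNA alone if positives shift by about 3.3 cycles, spiked negatives match buffer and dilution rescues nothing.

Otherwise budget for two wells per ewe, and hold each negative in quarantine until her cross-check is finished.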